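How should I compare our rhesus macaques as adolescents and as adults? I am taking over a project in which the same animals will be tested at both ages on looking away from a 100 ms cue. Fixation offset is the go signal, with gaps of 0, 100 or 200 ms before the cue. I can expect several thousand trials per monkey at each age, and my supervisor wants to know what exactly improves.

Percent correct can't answer "what exactly". Macaques in gap tasks guess at first, fall below chance about 100 ms after the cue as it draws their gaze, and then recover. A better total could mean a shallower dip, earlier recovery, fewer late errors or just more waiting.

So I need accuracy as a function of saccade onset minus cue onset, guesses included. I'll score first saccades within 45° of the goal or cue as correct or wrong, list the others, and plot the fraction correct in 40 ms sliding bins for each animal and age. Other labs' results are mixed, so I'll inspect the shape before fitting.

The fit will be the maximum of two sigmoids, one descending from 0.5 and one ascending. From it I want dip depth, time to 75% correct and plateau height, with intervals from bootstrapping trials. Well-trained macaques recover about 15 ms sooner in adulthood, so precision matters. Maturation is the likely reason, though earlier practice could play a part.

I'll report those three measures separately, taking lapses only from each age's own plateau.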